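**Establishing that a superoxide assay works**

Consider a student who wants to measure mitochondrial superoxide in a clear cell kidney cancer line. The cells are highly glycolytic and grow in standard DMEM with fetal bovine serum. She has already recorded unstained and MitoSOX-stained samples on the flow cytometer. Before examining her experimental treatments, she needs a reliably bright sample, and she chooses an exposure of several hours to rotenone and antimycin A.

Her most consequential choice is the treatment medium. With glucose available, such cells may scarcely brighten even at very high inhibitor doses, making a sound assay appear faulty. Starvation by itself may be equally ineffective, yet the two together can produce a strong shift. Glucose probably protects by providing ATP and NADPH, though this is unproven.

She should wash the monolayer twice with warm PBS and supply glucose-free DMEM with dialyzed serum and the usual glutamine and cystine. This should contain 0.5 µM rotenone and 100 µM antimycin A, reduced to 1–10 µM if that suffices. After 4–6 hours, she loads 5 µM MitoSOX for 30 minutes, washes, and reads promptly. Standard HBSS contains glucose and is best avoided for loading.

A viability dye is essential, because cells with abundant SLC7A11 can undergo disulfidptosis within this period and may need less time.

The glucose effect is not seen consistently across laboratories. Her first experiment should therefore compare live-cell medians for vehicle and inhibitors, both with and without glucose.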